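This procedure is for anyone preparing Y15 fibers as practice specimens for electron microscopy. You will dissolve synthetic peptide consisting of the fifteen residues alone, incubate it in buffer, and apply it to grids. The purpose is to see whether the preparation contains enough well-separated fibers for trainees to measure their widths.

Free Y15 forms fibers in buffer without a tail or cargo.

1. Use the peptide as supplied. N-terminal placement or a trailing HA epitope is needed for fluorescent fusions in mammalian cells, which assemble weakly when they end in Y15. This preparation involves no fusion.
2. Incubate a buffer blank alongside it, so that salt and stain deposits can be recognized.
3. Negatively stain both and inspect several grid squares, because coverage varies.
4. Choose grids with separated fibers, since overlaps obscure edges, and proceed with the width measurements.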